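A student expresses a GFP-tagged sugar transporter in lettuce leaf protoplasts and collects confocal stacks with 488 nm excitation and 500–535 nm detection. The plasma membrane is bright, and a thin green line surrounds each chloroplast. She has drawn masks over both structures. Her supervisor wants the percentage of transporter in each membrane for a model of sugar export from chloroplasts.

Dividing up the green intensity now could give the model an envelope pool that does not exist.

**1. Why might the lines contain no transporter?**

Chloroplast autofluorescence reaches the green channel and can outline the organelle. Neither the ring shape nor chlorophyll's red emission peak excludes it.

**2. What must she measure before calculating percentages?**

She should image untransformed protoplasts at identical settings, then compare green-channel fluorescence lifetimes at the rim, chloroplast interior and labeled plasma membrane. GFP typically gives 2–3 ns and autofluorescence usually less, but her own cells supply the references. Alternatively, she can unmix spectra using GFP and unlabeled chloroplasts as standards. Evidence for the artifact is limited and qualitative, so she must measure its brightness herself.

**3. What enters the model if the rim lacks GFP's signature?**

Only the plasma membrane location is supported. She should report no detectable envelope GFP, although traces remain possible. Even a verified GFP rim would need markers or immunogold to identify the membrane, and functional evidence to justify an export term.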